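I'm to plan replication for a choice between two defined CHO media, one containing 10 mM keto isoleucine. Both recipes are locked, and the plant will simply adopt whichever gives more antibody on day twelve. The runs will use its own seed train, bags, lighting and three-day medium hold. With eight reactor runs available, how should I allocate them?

Three days in a bag gives ingredients time to react, so the cells may receive less of something than the recipe lists. Keto isoleucine can indeed deplete riboflavin before inoculation. That misleads anyone who counts the loss as uptake, or attributes a response directly to the keto acid.

But I'm making neither inference. I am ranking two fixed products, handled exactly as they will be in production. Any riboflavin loss belongs to that medium's real performance, and can't make the ranking wrong.

I'll use the ordinary design of four pairs, each with independently prepared media and a shared seed culture, randomise the reactors, and compare day-twelve titres within pairs.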